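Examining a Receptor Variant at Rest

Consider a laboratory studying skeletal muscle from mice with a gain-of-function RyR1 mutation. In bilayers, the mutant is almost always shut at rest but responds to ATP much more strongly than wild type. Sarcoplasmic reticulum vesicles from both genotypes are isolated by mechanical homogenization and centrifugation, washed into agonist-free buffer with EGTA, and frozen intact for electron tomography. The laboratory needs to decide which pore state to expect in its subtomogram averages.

Expect mainly closed pores in both genotypes. Resting recordings can mislead when a sensitized receptor is solubilized in CHAPS with lipid, because that preparation appears to favor opening and can tip the mutant while leaving wild type shut. These receptors, however, remain in their own membrane and have never met detergent. The resting recordings are therefore the appropriate guide, and the response to ATP does not apply to a buffer without it. Plan collection around a closed majority, process both samples alike, and confirm the state from the inner helices if resolution permits.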